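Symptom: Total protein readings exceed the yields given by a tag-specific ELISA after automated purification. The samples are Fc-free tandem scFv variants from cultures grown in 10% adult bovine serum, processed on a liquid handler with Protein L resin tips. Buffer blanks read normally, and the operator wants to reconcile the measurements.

Suspect serum proteins, even though Protein L is listed as not binding bovine immunoglobulin. IgG, albumin–product complexes and kappa chains can all carry over. The evidence comes from plasma, which has about tenfold more IgG, so confirm with a bovine IgG ELISA. Send positive eluates, neutralized, through Protein G tips and keep the unbound liquid. IgG sticks, while variants without Fc should pass, which the tag ELISA will verify. Check separately for albumin by blot and for kappa chains near 50 kDa on nonreducing silver-stained gels, because size exclusion leaves those chains with the monomer.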